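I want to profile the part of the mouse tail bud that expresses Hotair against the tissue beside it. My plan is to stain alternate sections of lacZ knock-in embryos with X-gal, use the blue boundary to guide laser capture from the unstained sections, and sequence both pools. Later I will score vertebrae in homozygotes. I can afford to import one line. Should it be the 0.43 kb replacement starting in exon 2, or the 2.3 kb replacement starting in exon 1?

Every cut depends on the stain, so I need the exon 2 line. It stains the embryonic tail bud and genital tubercle, where Hotair RNA is found.

The bigger deletion is tempting because it removes nearly the whole gene, leaves the upstream sequence alone and gives the tail vertebra phenotype. Even so, it fails as a reporter. I would have a working knockout and no trustworthy boundary to cut along, and sequencing could not repair that. The smaller replacement gives the same vertebral phenotype, so my skeletal work loses nothing.

Here is the order of work.

1. I will check the supplier's breakpoints and staining record. I want the complete working design, with 0.43 kb replaced from exon 2 and both exon 1 and intron 1 retained. The two alleles differ in several ways at once, so I can't count on a substitute that shares just one feature.
2. I will cross carriers to wild-type mice, collect embryos around day 12.5 and genotype their yolk sacs.
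3. I will stain heterozygotes together with wild-type littermates, to show background, and a proven lacZ line, to show that the reagents work.
4. I will detect endogenous Hotair by in situ hybridization at the same stage. If the patterns agree, I can use the blue boundary. If RNA is present and the controls work, but the blue is missing or misplaced, that points to the allele, and I will cut by the RNA pattern instead.
5. I will capture the marked region and its neighbor from adjacent heterozygous sections, and confirm Hotair enrichment by RT-qPCR before making libraries.
6. I will intercross carriers for the skeletons and judge the knockout separately from the stain.

I am ordering the exon 2 line and will book the capture microscope for after the pilot.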